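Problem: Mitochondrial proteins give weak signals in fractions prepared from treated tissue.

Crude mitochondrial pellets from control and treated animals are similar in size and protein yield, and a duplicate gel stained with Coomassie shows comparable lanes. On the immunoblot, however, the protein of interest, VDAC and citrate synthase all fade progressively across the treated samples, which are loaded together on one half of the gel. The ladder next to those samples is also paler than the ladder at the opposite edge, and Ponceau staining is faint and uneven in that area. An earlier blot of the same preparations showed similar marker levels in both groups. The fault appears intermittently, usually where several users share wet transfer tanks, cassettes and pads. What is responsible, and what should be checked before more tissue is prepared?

Uneven transfer is responsible, since a biological change would not fade the ladder. Check these causes in order:

- Flattened pads or a warped cassette most likely reduced contact. Replace them if the sandwich feels loose.
- Trapped air leaves sharply edged blank patches. Assemble under buffer and roll each layer.
- Low buffer or a damaged electrode weakens transfer regionally. Cover the gel fully with fresh buffer and inspect the wires.

Rerun the existing preparations with control and treated lanes alternating, using new pads, and check Ponceau before probing. Stain the transferred gel too, as protein retained on one side confirms the fault. If it persists, swap the cassette, then the tank, numbering each to trace recurrences. Do not quantify the faulty blot. No new tissue is needed.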